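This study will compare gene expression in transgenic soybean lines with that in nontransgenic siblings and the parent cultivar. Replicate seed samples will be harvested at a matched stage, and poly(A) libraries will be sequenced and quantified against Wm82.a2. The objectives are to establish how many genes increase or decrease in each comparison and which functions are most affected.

Gene models will be screened before testing, because Wm82.a2 includes dozens that are actually ribosomal DNA. Unequal rRNA content can move these as a unit past statistical, fold-change, abundance and isoform filters, potentially accounting for a quarter or more of the calls in one direction.

Models with approximately 90% or greater identity to nuclear or organellar rRNA across 100 bases will be flagged, and marginal alignments will be reviewed manually. The primary analysis will exclude them before normalization and use one entry per locus. RPKM denominators will contain only mapped non-rRNA reads. Ribosomal protein genes will remain as a distinct category.

Every comparison will report increases and decreases both with and without flagged models before any functional interpretation. This will also show the effect of the screen, which has not been benchmarked.

The proportion of reads matching rRNA will be plotted by genotype and extraction batch, and hits correlated with it within genotypes will be reviewed. Agreement between comparisons sharing transgenic libraries will not count as independent confirmation.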